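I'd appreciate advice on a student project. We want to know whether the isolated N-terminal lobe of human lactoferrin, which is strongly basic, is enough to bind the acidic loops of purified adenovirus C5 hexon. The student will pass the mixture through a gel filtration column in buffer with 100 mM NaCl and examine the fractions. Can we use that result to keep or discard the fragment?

Don't discard it on that run. Salt weakens this attraction so much that whole lactoferrin stays with hexon at 5 mM NaCl but largely separates at 10 mM. The lobe may differ, so compare your buffer with 20 mM HEPES, 5 mM NaCl, pH 7.2, dialyzing first, checking for precipitation and running each protein alone. Require co-elution on SDS-PAGE, since the free lobe could vanish by sticking to resin. Low-salt binding won't prove physiological relevance. Keep the fragment if it co-elutes and binds without resin, and test in solution before rejecting it.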